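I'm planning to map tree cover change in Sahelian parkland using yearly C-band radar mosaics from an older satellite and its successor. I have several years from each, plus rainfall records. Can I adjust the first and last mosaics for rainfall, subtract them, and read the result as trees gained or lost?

Check first. In L-band mosaics of southern African woodland, path stripes and sensor offsets can imitate biomass change, and experience is that moisture doesn't explain the whole sensor gap. Your mosaics might behave similarly.

Remove any offset measured over stable cover, then average several years per sensor, downweighting years whose paths show anomalous change. That screening is workable but isn't proven superior, so compare it with plain averaging and your rainfall adjustment. Use whichever best reduces seams and change at held-out stable sites while preserving known clearings.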